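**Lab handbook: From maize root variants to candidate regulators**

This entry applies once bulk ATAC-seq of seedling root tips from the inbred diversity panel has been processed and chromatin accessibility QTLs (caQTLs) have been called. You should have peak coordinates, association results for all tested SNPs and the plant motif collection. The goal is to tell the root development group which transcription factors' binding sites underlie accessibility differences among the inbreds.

1. **Test within one cell type's accessible regions at a time, drawing both caQTLs and controls from those regions.** Controls are SNPs that were tested and showed no association. Across the whole root tip, an endodermal factor's few sites are buried among unrelated caQTLs and unused motif matches, even with GC-matched controls. Restricting only the caQTLs mistakes motifs that are ordinarily common in the endodermis for genetic effects.

2. **Get the regions from single-cell ATAC data on root tips of the same age.** Any suitable maize dataset can serve, because it contributes no genotypes.

3. **Build the sets by topic modeling.** Root cells differentiate continuously, and topics group regions that open together without requiring clusters. Threshold the region probabilities, confirm opening in the expected cells, drop batch topics and keep widely open regions as their own sets.

4. **Score both alleles.** Delta is the more accessible allele's motif score minus the other allele's. Start with an absolute delta above 2 as "altered" and vary it, since scoring scales differ.

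5. **Apply Fisher's exact test to each motif in each set.** Cross caQTL status with alteration, correct over all combinations and merge redundant motifs. Avoid severe count filters, because a real signal may rest on a few dozen caQTLs.

6. **Total delta over each set's caQTLs.** This gives the motif's direction, with positive meaning opening and negative meaning closing.

7. **Run the all-peak comparison too.** It captures factors active throughout the root. The benefit of splitting has not been widely benchmarked, so record what it adds.

8. **Check each hit.** Regions containing any caQTL that alters the motif should be preferentially open in cells expressing the candidate factor. Binding or mutant data are needed to establish the protein's role, and caQTLs missed in bulk remain invisible.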